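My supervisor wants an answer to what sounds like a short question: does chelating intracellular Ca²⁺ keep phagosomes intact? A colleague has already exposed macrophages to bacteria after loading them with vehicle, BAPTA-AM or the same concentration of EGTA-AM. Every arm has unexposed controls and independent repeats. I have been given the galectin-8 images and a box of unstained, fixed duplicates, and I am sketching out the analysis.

The natural first move is to count galectin-8 puncta and call any decrease protection. But getting galectin-8 onto a damaged membrane can take a local Ca²⁺ leak, which is just what a fast chelator buffers. I could end up reporting near-total rescue by BAPTA-AM in cells that are as badly injured as ever. Normal recruitment with the slower EGTA-AM would not clear that doubt.

So I need the duplicates. I will stain them for both galectins and a phagosome marker, and judge damage by galectin-3 because it is still recruited under chelation. After checking that its vehicle response is clear and unsaturated, I will outline its compartments without reference to galectin-8. My score is the mean count per exposed cell minus the mean per unexposed cell, compared across arms within each repeat.

Galectin-8 gets its own panel as a cellular response, with no claim about mechanism, which remains unknown. Galectin-3 leans towards extensive damage, so before claiming protection, or ruling out a change in small lesions, I will measure release of preloaded dextran.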